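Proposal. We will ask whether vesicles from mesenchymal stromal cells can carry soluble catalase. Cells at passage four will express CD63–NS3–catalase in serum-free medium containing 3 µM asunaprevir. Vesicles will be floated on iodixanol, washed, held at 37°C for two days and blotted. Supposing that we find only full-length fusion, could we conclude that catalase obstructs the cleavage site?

Review. You could not, because the design gives the linker its only opportunity to cut after the vesicles have been purified. When a reaction is moved out of the setting where it normally runs, failure may reflect the move and say nothing about the substrate.

There is specific reason for concern. With Cre in 293 cells, production under this inhibitor leaves nearly all the cargo attached, and up to 72 hours of warming does not appreciably release it. Retained drug may contribute, but cleavage also stalls in drug-free vesicles, so the cause is open. That evidence covers one cargo and one line, and I can only suspect that yours will behave alike. If so, you would blame catalase and abandon a construct that might work.

Please make production without asunaprevir the main arm. In the Cre system, cleavage appears slow enough that some fusion is sorted first and cut afterwards. Keep a small inhibited culture to mark the fusion band. Isolate both at 4°C, blot immediately, and compare free catalase per particle as well as the cleaved fraction. Then warm an aliquot of each for 24 and 72 hours. If the pattern carries over, free catalase should appear mainly in the drug-free arm and gain nothing from warming.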